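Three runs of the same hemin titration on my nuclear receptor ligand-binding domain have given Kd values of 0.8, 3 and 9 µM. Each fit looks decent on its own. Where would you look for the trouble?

I'd look at the hemin first. It aggregates in aqueous buffer and sticks to plastic, so the available concentration varies with stock age and handling, yet each run can still give a smooth curve. These are the suspects, in order:

- The hemin stock may differ between runs. Make it fresh in DMSO or 0.1 M NaOH, spin it, keep it dark, and measure a dilution in NaOH using 58.4 per mM per cm at 385 nm. Add it directly from the stock, keeping DMSO constant and below about 2%.
- The points may not be at equilibrium, making Kd depend on your pace. Follow one subsaturating addition for an hour or until it levels off. If it takes more than a few minutes, use separate tubes incubated to that plateau.
- The active protein fraction may be changing through aggregation or cysteine oxidation, particularly if a cysteine ligates the iron. Use fresh aliquots of one SEC-purified batch with the same low TCEP concentration, around 0.2 mM. Remove DTT and imidazole, which both interact with heme.
- The fit may be poorly constrained. With micromolar protein you need the quadratic binding equation, and free hemin must be subtracted with a matched buffer titration. Without a real plateau, Kd and amplitude trade off freely.

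Before using more protein, overlay the raw curves and refit them with one shared Kd. If that fits nearly as well, the runs never really disagreed. If Kd rises with stock age, suspect the hemin, and if the amplitude falls with protein age, suspect the protein.

Then run three titrations in one day with independent hemin stocks, about 2 µM protein and 12 to 15 points up to 20 µM. Agreement within twofold is reasonable. If they still scatter, try tryptophan quenching at lower protein concentration with inner filter correction, or competition against a ligand of known affinity. Either way, report an apparent Kd, since free hemin isn't all monomeric.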